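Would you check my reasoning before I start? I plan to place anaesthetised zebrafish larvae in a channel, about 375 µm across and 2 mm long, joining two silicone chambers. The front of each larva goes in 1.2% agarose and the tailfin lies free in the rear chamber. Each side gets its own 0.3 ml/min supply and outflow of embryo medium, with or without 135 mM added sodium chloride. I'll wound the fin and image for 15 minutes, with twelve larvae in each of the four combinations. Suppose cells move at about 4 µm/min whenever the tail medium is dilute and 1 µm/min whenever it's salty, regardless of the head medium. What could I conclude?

My first thought is whether salt could travel along the channel and spoil the separation. Diffusion over 2 mm takes roughly 20 minutes or more, so some could get through. But even an empty channel has a cross-section of only about 0.1 mm², which would pass the equivalent of roughly 0.005 µl of salty medium per minute. Against 300 µl/min of fresh supply, that's negligible, and the larva and agarose obstruct bulk flow. Besides, substantial mixing would make the head medium matter, or make the two mismatched combinations look alike. You'd be seeing 4 µm/min with a salty head and dilute tail, and 1 µm/min with the reverse, so the separation must be working.

Added sodium chloride changes both osmolarity and ion concentrations, so this comparison doesn't distinguish between them. It does tell you where the medium acts. You could conclude that early migration is governed locally by the medium around the wounded tail, with salt there slowing cells about fourfold and the medium around the head having no detectable effect.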